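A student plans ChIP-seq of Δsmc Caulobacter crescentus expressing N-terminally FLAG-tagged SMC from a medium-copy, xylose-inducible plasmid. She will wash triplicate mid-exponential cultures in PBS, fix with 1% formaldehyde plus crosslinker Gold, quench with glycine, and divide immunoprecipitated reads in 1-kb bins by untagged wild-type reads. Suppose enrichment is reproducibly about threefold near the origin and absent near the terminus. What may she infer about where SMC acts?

I start with SMC made from the plasmid. Some loads onto DNA and some stays free, and the free pool brings down little DNA. Could the tag or excess protein make the bound pool misleading? To overturn the broad result, either would have to create an origin preference that native SMC lacks. A small tag could slow the protein and sharpen the profile, but is unlikely to invent a preference for the region where ParB normally loads SMC at parS. Excess protein would more probably flatten the contrast.

Next comes the PBS wash, during which SMC could move or dissociate before fixation. That could reshape local peaks or lose signal, but I see little reason for it to gather SMC at the origin. Crosslinking and immunoprecipitation then recover only part of the bound protein, favouring places where it lingers.

Finally, the fragments become reads. Replicating cells contain more origin than terminus DNA, but the untagged culture has that gradient too, so division largely cancels it, along with nonspecific recovery. The strains would need a roughly threefold difference in their gradients to explain the result, which is implausible when Caulobacter initiates only once per cycle.

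I would let her infer that tagged SMC preferentially occupies origin-proximal DNA, consistent with loading at parS and spreading along the nearby arms. The ratio measures relative occupancy, so the terminus could still carry sparse or transient SMC. Showing that this bound protein aligns the arms would require a functional measurement such as Hi-C.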